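To measure nicks in DNA, people incorporate fluorescent nucleotides and scan the DNA band on a gel. I've been reading that impurities in the dye stock can travel to that very spot, so even a crisp band overstates labelling unless the reaction is cleaned up first.

Activity gels for the enzyme SOD1 have a related weakness. The EGFP-tagged version barely separates from the mouse host's version and is credited with its work. Both methods assume that a location has only one occupant.

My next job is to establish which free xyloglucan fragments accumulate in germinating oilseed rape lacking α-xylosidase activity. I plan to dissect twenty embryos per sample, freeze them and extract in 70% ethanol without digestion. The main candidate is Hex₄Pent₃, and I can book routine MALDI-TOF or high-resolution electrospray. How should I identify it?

A mass peak is also just a location, and I'd be inclined to credit my candidate with everything there. In MALDI, I'd call 1101 its potassium adduct, although an oxidized sodium adduct would overlap it and inflate the signal. Unlike the dye impurity, that second occupant could be a real product that I want to keep.

Germinating Arabidopsis seeds with this defect can carry much oxidized sugar, which is reason enough to check rape. I'll use negative-mode LC-MS/MS to take the metals out of the question, searching for 1061.341 and its partner 15.995 Da higher, 1077.336. I'll report reducing-end oxidation if that partner loses 136 Da instead of the ordinary 120, and integrate the two forms separately.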